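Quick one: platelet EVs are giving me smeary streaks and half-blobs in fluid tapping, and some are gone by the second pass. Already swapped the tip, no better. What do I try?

Your tip is most likely pushing loosely attached vesicles around, so lower the force first and then strengthen the attachment. Half-blobs and particles missing on the second pass are typical of that.

On a fresh area, raise the amplitude setpoint until you lose the surface, then lower it just enough to track, usually around 85 to 90% of free amplitude. Use a lever near 0.1 N/m, a free amplitude of a few nanometres and 0.5 to 1 Hz over about 2 µm. Retune close to the surface, keep the gains just below ringing and recheck the setpoint often, since free amplitude drifts in liquid. If you have PeakForce or QI, try it at 100 to 200 pN, because it drags much less.

If they still move, change the surface. Platelet EVs are negatively charged and hold poorly on bare mica or glass in PBS. Coat freshly cleaved mica with 0.01% poly-L-lysine for 15 to 30 minutes, rinse well with water and dry. Adsorb the EVs for 30 to 60 minutes in a humid chamber, then exchange the buffer gently several times to remove loose material. Never let the sample dry. For less flattening, go down to 0.001%.

For a covalent hold, treat the 0.01% coating with 0.2% glutaraldehyde in water for 30 minutes, rinse thoroughly with PBS and add the EVs in amine-free buffer. Try this before EDC/NHS coupling to a partly hydrophobic monolayer on gold, which can flatten vesicles more and may rupture them.

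If you already use a positive coating, suspect free plasma protein occupying it and fouling the tip. A carpeted background, compared with a buffer-only control, points that way, and size exclusion cleanup is the fix.

The quickest check is to scan a small square once, then zoom out at minimum force. A cleared patch with material piled at its edges confirms sweeping. If gentle settings preserve the particles over two passes, force was the problem, while flat patches about 5 nm high where vesicles used to be mean rupture.

As a fallback, capture them on immobilised anti-CD41, accepting that this selects for CD41-positive vesicles. For counts and rough sizes only, you can also fix the adsorbed sample with 1% glutaraldehyde for ten minutes, but that rules out stiffness measurements.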